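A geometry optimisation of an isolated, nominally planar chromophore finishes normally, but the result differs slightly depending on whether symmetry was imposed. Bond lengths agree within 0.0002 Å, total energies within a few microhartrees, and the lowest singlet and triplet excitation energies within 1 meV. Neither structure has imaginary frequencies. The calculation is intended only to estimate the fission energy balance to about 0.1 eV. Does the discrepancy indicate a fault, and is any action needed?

No, there is no fault and nothing needs fixing. Optimisations stop once they fall within finite convergence thresholds, and imposing symmetry slightly changes the path taken and sometimes the orientation on the integration grid. Differences of this size are normal, and the absence of imaginary frequencies supports both results being the same planar minimum.

Even in the worst case, 1 meV in each state changes E(S1) − 2E(T1) by only 3 meV, about thirty times smaller than your target. Keep the symmetric structure, which is cheaper and gives useful state labels, and carry on. Whether you achieve 0.1 eV depends on the electronic structure method, particularly because any triplet error counts twice.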